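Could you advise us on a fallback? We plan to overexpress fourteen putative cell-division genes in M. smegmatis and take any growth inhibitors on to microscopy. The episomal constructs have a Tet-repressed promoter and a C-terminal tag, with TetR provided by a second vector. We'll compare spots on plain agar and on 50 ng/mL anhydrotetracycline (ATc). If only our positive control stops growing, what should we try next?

That outcome would leave fourteen verdicts resting on a test proven only with one strong responder. Weaker responders can fall beneath an assay's threshold while the control looks perfect. Yeast workers see this with the kinase Chk1: the normal protein gives an obvious phosphorylated band, while a weakly phosphorylated mutant seems to have none until a more sensitive method is used.

Your control may stop growth with very little protein, whereas some candidates may need more than induction provides. You would drop those from the microscopy for no good reason.

It is tempting to go to 200 ng/mL ATc or a weaker TetR vector, but repression can persist enough to hide an inhibitor even then. Instead, transform all fourteen into cells without the TetR vector, using equal DNA and a single competent batch. Include empty vector and your positive control, and verify that each preparation transforms TetR cells normally without ATc. Don't be persuaded by a tenfold loss of colonies, which harmless constructs can show. Inhibitors generally lose a thousandfold or more, so pursue those that repeatedly give under 1% of the empty-vector yield.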